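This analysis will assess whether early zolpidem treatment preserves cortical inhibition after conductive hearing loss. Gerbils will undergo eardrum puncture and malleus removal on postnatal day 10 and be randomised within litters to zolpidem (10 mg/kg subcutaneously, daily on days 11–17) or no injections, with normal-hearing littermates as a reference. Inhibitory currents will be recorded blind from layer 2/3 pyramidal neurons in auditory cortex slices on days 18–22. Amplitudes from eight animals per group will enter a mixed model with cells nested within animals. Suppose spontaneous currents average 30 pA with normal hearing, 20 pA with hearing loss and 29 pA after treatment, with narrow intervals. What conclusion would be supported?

If I imagine this apparent rescue proving wrong, I look first at what randomisation and blind recording can't see: only the treated pups were handled and injected for a week. Early stress can alter inhibitory development. But it would have to raise amplitudes by 45%, almost exactly reversing the deficit, in animals whose comparison group shared the surgery and the daily disturbance of the litter. Brief injections might contribute a small shift in either direction, but I think them an unlikely source of 9 pA beside a drug acting directly on GABA-A receptors. A vehicle group would measure that contribution.

Could I instead be recording zolpidem still in the tissue? It clears within hours in rodents, and even allowing for slower elimination in pups, recordings come roughly one to five days after the last dose, in washed slices. Enough residue to sustain that increase is unlikely, and it would show up as prolonged current decays and an effect concentrated on day 18.

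I would conclude that the early zolpidem regimen largely preserves spontaneous inhibitory current amplitude in layer 2/3 pyramidal neurons after conductive hearing loss, preventing about 90% of the deficit at days 18–22. The drug is much the likeliest cause, though I'd state that the comparison was with uninjected animals. The result doesn't establish persistence into adulthood or better hearing.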